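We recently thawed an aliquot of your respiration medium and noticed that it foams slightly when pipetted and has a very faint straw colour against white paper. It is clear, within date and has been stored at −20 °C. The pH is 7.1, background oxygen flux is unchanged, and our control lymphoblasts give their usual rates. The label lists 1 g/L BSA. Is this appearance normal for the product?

Yes, that appearance is normal for a medium containing 1 g/L BSA. Albumin foams readily when pipetted and can give a faint straw tint. A clear solution at pH 7.1, with unchanged background flux and your usual control rates, is fine to use.

Mix each thawed aliquot by gentle inversion, since solutes separate during freezing, and pipette down the chamber wall to limit foam. Check that no bubbles remain when you close the chamber, as they distort oxygen readings. You would only need to replace an aliquot if it became cloudy, developed a persistent precipitate, darkened noticeably or showed a shift in pH or background flux.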